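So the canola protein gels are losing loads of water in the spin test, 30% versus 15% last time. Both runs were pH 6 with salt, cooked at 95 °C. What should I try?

I'd first recheck the pH after adding salt and fully hydrating, along with the salt calculation. Canola gels can be sensitive to both around pH 6, and a small shift can give a coarser, leakier network. Salt itself moves the pH, so keep the order of addition fixed and readjust just before cooking. A more opaque, grainy gel would point this way.

Next, rule out the spin test. Match g rather than rpm, plus time, temperature, sample size and gel age, and drain immediately. Use intact pieces, because broken ones lose more. If the gels look and feel as they did before, this becomes my first suspect.

If you changed protein lots, that moves to the top, since solubility and the balance of cruciferin and napin vary. Otherwise check the cook with a probe in a spare tube. A fuller bath or wider tubes can leave the centre undercooked, so time about 30 minutes from when it reaches 90 °C.

For one quick comparison, make triplicates at pH 5.8, 6.0 and 6.2, plus pH 6 with half the salt and the old lot if you have it. Cook, chill overnight and spin them together. If they all still leak, add one or two percentage points of protein, or try pH 7 or above if your experiment allows it.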